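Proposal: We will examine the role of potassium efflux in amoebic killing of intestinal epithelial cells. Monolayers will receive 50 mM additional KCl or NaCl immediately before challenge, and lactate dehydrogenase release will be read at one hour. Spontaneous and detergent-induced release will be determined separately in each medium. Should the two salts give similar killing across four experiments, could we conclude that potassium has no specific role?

Review: Salt interference with the enzyme assay is the obvious concern, but separate minimum and maximum readings in each medium deal with it.

My concern is that equality with a treated group is being read as inactivity. Two interventions also give equal results when both work, especially if little response is left to suppress. A milder version occurs in Chlamydia research, where replacing the medium to deliver solvent partly suppresses infection-induced histone methylation, leaving a smaller signal on which to detect a drug's action.

Here the NaCl addition corresponds to that medium change, and its effect is large. At 50 mM it prevents most amoebic killing of these cells, whether through osmosis, channel modulation or something else. Similar values are therefore expected even though KCl is about threefold more potent. The proposed conclusion would dismiss real selectivity.

Please replace the single dose with twofold series from about 1.5 to 50 mM added, and define 100% killing in unsupplemented medium. Titrate choline chloride as a second control, bearing in mind that it also protects. Include potassium sulfate at half the molarity to check that potency follows potassium regardless of the anion. Report fitted plateaus and half-inhibitory concentrations (IC50s) with confidence intervals. The criterion for selectivity should be similar IC50s for the two potassium salts, expressed as potassium, and reliably higher ones for the controls, even if the curves converge at the top dose.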